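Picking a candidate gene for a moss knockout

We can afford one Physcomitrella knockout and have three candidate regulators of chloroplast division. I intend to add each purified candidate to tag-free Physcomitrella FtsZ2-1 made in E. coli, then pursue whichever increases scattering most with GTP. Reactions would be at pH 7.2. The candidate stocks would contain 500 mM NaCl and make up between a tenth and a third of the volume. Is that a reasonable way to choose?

That ranking could reward whichever addition precipitates the most protein. Recombinant Physcomitrella FtsZ2-1 aggregates around neutral pH and below, and at higher salt. Sodium also inhibits it, and each stock would bring a different amount.

First establish real assembly. Purify FtsZ2-1 in low-salt glycine-KOH at pH 9.5–10.5 with 1 mM MgCl₂ and 5% glycerol. Polymerize it at 7.5 µM and 25 °C with 2–5 mM GTP in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Expect a delay before the 350 nm signal climbs.

Exchange the candidates into that buffer so that adding them changes neither pH nor salt. They may not fold or bind normally at pH 10, so a negative result won't exclude one. Spin each alone and with FtsZ2-1, without GTP, and measure the dissolved protein. Repeat that test before trying pH 9 or 8.

For soluble mixtures, record GTP, GDP and candidate-only traces at matched concentrations. Spend your knockout on the candidate with the strongest GTP-dependent effect for which electron microscopy confirms filaments.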